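Thimerosal stays in the liquid when a vaccine sample is spun down. I read today that this preservative then reaches the plate of a competitive antibody assay and weakens the signal, possibly by harming the antibody or coating. Less signal there means more antigen, so a preservative-free standard can flatter the vaccine's potency.

I also read about bacteria whose fluorescence reports membrane damage. Acidic, lactate-rich culture fluid can flatten the two peaks being compared, even in strong buffer, so that a screen for antimicrobials errs either way. Nobody knows how.

The chemistry may differ, but both measurements respond to something that arrives with the sample and is missing from the reference.

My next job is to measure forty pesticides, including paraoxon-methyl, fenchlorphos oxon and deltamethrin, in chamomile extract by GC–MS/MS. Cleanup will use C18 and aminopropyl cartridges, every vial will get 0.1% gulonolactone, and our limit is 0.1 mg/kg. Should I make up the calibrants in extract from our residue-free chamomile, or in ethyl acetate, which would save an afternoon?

The quicker route compares a complex mixture with a clean solution. Whatever survives cleanup can depress the response on one side only, and the calibration will report that as less analyte. Chamomile residue is my thimerosal, and the protectant, like that strong buffer, may fail to even things out. Unlike the vaccine result, mine would err low, and I could pass a bad lot.

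I would have expected oxons to be enhanced. Yet paraoxon-methyl and fenchlorphos oxon can read about half their true level in herbal extract against solvent standards, with gulonolactone in both. The protectant may itself cause this in combination with matrix, although it helps deltamethrin. For chamomile, this is only a suspicion.

I'll calibrate in the blank extract. I'll also compare post-cleanup spikes with solvent standards, in triplicate, with and without protectant, and choose conditions for each analyte. Before I report anything, an independent spike at 0.1 mg/kg must return 70–120%, with an RSD no greater than 20%.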